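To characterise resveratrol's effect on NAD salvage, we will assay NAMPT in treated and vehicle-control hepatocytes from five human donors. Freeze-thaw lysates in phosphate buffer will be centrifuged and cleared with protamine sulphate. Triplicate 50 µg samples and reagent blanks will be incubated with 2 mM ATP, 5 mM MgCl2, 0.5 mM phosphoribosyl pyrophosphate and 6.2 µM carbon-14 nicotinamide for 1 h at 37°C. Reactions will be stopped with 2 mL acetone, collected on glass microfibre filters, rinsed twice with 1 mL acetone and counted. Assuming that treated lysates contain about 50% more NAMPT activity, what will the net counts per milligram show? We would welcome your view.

Suppose we saw no difference despite clean blanks and tight triplicates. Working backwards, could the filter have lost our product? NMN precipitates in excess acetone while nicotinamide washes through, and any NAD made from it is retained too. A constant fractional loss would cancel in our ratio.

Could both reactions have exhausted the substrate? Assuming 100 µL, we have 620 pmol of nicotinamide. At a rough 0.2 to 2 nmol per milligram per hour, we consume 10 to 100 pmol. NAMPT's Km is around a micromolar or lower, so we stay near saturation. Flattening would require several times more activity.

The blanks also cannot see unlabelled nicotinamide from the lysate. Complete breakdown of its NAD might supply roughly 100 to 200 pmol, diluting our label in both groups. Even a 30% difference in that pool would shift the ratio by less than 10%, whereas erasing the effect would take about another 400 pmol.

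We should therefore see net counts per milligram about 1.5 times those of each donor's vehicle control, with absolute values varying between donors. A half-protein or 30-minute reaction would conveniently confirm linearity, but the assay should work as planned.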